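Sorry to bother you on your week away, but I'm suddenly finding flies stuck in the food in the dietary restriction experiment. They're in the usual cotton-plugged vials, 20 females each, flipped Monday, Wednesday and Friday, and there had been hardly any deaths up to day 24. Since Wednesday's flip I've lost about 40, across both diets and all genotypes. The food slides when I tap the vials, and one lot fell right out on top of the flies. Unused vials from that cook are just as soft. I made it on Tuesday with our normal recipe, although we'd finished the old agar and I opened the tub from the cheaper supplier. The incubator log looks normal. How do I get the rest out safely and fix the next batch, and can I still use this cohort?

The new agar almost certainly gels more weakly, and the cohort is probably usable.

1. Move them today onto firm food, borrowing proven agar if needed. Don't tap. Lay the vials mouth to mouth and let the flies walk towards a lamp, aspirating stragglers. Until then, keep vials horizontal.
2. Test the new agar at 1.25, 1.5 and 2 times your usual amount, boiling thoroughly, since undissolved agar also sets poorly. Use the lowest that withstands tapping the next day in both diets, or reorder the original.
3. Censor stuck or crushed flies at their last live check, keeping other deaths as deaths. Report the incident and reanalyse with all deaths counted. Repeat the experiment if the diet effect changes or mortality stays high on firm food.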